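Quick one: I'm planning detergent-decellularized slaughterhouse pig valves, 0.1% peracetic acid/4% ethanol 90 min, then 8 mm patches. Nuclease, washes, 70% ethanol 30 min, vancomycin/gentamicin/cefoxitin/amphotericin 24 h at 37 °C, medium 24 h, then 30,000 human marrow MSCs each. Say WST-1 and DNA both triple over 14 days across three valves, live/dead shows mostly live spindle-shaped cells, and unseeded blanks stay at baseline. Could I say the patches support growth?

The first alternative I'd consider is that something other than MSCs is growing, since slaughterhouse tissue carries microbes that can reduce WST-1 and contribute DNA. They would have to survive peracetic acid, ethanol and the antimicrobial cocktail, then triple both signals across three valves while sparing identically treated blanks. Contamination introduced at seeding could spare the blanks, but over 14 days it would usually cloud the medium or kill cells, and it wouldn't explain healthy spindle-shaped cells. I'd dismiss it here.

Next is what the treatments leave behind. Detergent can remain in the matrix and lyse cells, peracetic acid oxidizes matrix proteins, and ethanol dehydrates and stiffens collagen. Antibiotics and amphotericin can adsorb and leach out later, while the medium soak both extracts residues and, if it contains serum, deposits adhesive proteins. Harmful carryover might lower initial attachment or slow growth, but it evidently wouldn't be enough to prevent it. Serum coating is simply part of the preparation you're testing.

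Finally, could the assays rise without more cells on the patch? Residual pig DNA and chemical reduction of WST-1 would appear in the blanks, and leftover nuclease would tend to lower DNA readings. Even if fading nuclease activity exaggerated the DNA increase, it wouldn't triple WST-1 as well. Cells that slip off an 8 mm patch can grow on the plastic and inflate WST-1, so move patches to fresh wells for that assay. Those cells wouldn't account for DNA extracted from the patch or live cells imaged on it, though.

So yes, you could say the patches support attachment, survival and proliferation of human marrow MSCs over 14 days in vitro. Matching threefold rises suggest about one and a half net doublings from your first measurement. Growth into the matrix is a separate claim that would need sections.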